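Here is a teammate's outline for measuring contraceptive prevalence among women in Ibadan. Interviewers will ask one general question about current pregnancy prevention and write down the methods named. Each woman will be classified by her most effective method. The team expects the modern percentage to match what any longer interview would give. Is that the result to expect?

Women can report more methods when each is described and asked about than they volunteer. At selected African sites, including Nigerian ones, this usually adds a few points of modern use, and implant and injectable reports can double. Your figure could therefore be lower than a longer interview's.

Because labs' results conflict, pilot full prompting locally. The additions might be missed use or overreporting, so get consent and check whether clinic records confirm prompt-only implants and injectables as often as volunteered ones. Show both estimates, with any-use coding alongside yours, since coding can decide which type gains more.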